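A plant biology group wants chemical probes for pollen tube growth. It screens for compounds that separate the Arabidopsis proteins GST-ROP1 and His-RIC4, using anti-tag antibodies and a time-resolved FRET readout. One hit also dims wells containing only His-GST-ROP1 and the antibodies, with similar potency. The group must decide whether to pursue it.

1. Does activity without RIC4 establish an artefact?

No. ROP1 remains present, so binding to it could dim both assays. The hit should stay for now.

2. Which experiment comes next?

Titrate the compound against His-GST, using the same protein concentration, antibodies and buffer as for His-GST-ROP1. Inhibition at comparable doses warrants rejection.

3. What if that curve is flat?

Test direct binding to ROP1 without GST, by SPR or thermophoresis. The pattern alone has unknown predictive value and could also reflect aggregated or denatured ROP1.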